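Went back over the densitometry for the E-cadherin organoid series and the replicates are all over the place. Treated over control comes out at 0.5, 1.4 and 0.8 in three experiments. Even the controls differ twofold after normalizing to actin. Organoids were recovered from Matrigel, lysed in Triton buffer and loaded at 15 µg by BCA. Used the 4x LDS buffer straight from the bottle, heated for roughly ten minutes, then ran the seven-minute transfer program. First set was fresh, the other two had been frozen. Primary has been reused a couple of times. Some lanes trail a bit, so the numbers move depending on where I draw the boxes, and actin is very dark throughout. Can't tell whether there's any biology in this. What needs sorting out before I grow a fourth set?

I need to fix the measurement first, because these ratios can't show whether there's any biology. The leading suspect is saturated actin, compounded by residual Matrigel inflating the BCA, so that 15 µg contains varying amounts of organoid protein.

I'll check shorter exposures, then run 2, 4, 8 and 16 µg of leftover lysate to find where both signals are linear. Next, all three sets go on one gel with fresh primary, identical boxes and local background subtraction. LDS buffer contains no reductant as supplied, which could explain the trailing, especially with disulfide-linked laminin present. I'll use it at 1x with 50 mM DTT, at 70 °C for ten minutes, keeping one distant lane without DTT for comparison. Staining the membrane and spent gel will show whether seven minutes transfers enough at 120 kDa. If not, I'll try ten minutes or wet transfer.

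If the ratios converge, the blot was the problem. Otherwise, I'll look at the preparation, since Triton can leave junctional E-cadherin in the pellet. Blotting any saved pellets would test that.

For set four, I'll remove Matrigel with cold recovery solution and three washes, lyse in 1% SDS with protease inhibitors, sonicate, and freeze everything once in aliquots, adding DTT only after the BCA.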